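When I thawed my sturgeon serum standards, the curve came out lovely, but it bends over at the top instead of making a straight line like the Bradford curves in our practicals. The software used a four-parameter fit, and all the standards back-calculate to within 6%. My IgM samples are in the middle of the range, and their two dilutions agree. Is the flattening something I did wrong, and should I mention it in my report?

You did nothing wrong. Flattening at the top is normal for an ELISA, and your results sound ready to write up.

The plate has a limited number of binding sites, so as they fill, extra IgM adds less and less signal. Across a wide enough range, this gives an S-shaped curve on a log concentration axis, which is exactly what a four-parameter fit describes. Bradford curves bend too, but practicals usually stay within the nearly straight part.

Your own checks back this up. Standards that back-calculate to within 6% are comfortably inside the usual 20% allowance, and your samples sit in the middle, where the assay is most precise. The agreement between dilutions also suggests that the samples behave like the standard.

You needn't present the bend as a problem or a source of error. I'd just include these details:

- Name the four-parameter logistic fit in your methods, along with the software and the range of the standards.
- Show the curve with concentration on a log axis, keeping all the standards, since the top ones help define the fit.
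- State the sample dilutions and how closely they agreed, and report their mean after multiplying each by its dilution factor.
- Give concentrations in the units assigned to your standard, which will be relative units if the serum has no known IgM concentration.

You could write: "IgM concentrations were interpolated from a four-parameter logistic standard curve. All standards back-calculated to within 6% of their nominal values, and samples fell within the central range of the curve, with agreement between two dilutions."

If a future sample lands on the flat part, dilute it further and rerun it, because small absorbance differences there turn into large concentration errors. Keeping the standard serum in single-use aliquots will also help your next curve match this one.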